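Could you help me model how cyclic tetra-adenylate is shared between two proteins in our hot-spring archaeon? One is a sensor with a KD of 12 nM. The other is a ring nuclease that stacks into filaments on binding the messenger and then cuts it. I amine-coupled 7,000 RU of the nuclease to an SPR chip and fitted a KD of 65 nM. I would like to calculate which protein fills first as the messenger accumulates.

On a crowded chip, neighbouring nuclease subunits can assemble and cut the messenger, and departing products register as dissociation. Your 65 nM could be tens of times too high, enough to reverse your answer.

Before modelling, couple six twofold protein dilutions, from 1 µM to about 30 nM. On each surface, measure the messenger and a non-cleavable analogue. Turnover shows as a native KD that falls with density while the analogue's holds steady. Use the native low-density plateau, checked against the analogue, and give cleavage its own term in your model.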